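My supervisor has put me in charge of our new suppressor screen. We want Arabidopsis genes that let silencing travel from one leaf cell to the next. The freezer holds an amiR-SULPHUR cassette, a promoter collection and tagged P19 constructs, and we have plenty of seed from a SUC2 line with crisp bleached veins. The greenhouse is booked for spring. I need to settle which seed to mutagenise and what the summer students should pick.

What route does the RNA take before I see yellow? In our existing line, some enters sieve elements through primary plasmodesmata and rides the phloem into young leaves. A plant short of secondary plasmodesmata could keep its halos, and we would walk past it.

So I will put the cassette behind ATML1. The epidermis has almost no chlorophyll to lose, and its connections to mesophyll are secondary, so bleaching will depend on that crossing. I want a fertile, single-locus line with pale blades and green veins. Mesophyll-expressed P19 should reduce its bleaching by trapping incoming duplexes, while binding-defective P19 should not.

The students should pick M2 plants with partial greening across the blade, then compare chlorotic area over rosette area with the parent. I will favour those whose epidermis still silences SULPHUR. Nobody discards a plant for low amiRNA until we have its mesophyll/epidermis amiRNA ratio, since a drop from the parent suggests impaired movement.

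The evidence for this design is thin, so I cannot promise a hit rate. Crossing candidates into both reporters will let me check its advantage.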